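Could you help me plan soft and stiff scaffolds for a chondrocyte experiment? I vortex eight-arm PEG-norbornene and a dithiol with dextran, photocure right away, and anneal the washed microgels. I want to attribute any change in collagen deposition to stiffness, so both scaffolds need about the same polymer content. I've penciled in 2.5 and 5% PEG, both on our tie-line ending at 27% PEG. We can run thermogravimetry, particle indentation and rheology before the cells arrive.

Change that pair first, because it would probably confound stiffness with polymer content. A shared endpoint gives matching droplets at equilibrium, but curing straight after vortexing appears to trap partly homogenized phases. Pellet content then rises roughly linearly with overall PEG, P, so your 5% scaffold should contain more polymer.

Instead, hold P near 3.5% and vary dextran within about 22–39%, staying well inside the two-phase region. Keep your original recipes for calibration. Cure everything equally promptly, since a long pause concentrates the product.

For each recipe, find the dextran-rich to PEG-rich volume ratio, VR ≈ [(Pt − P)/(P − Pb)]/1.1, where Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases. Higher VR tends to give softer particles. Regress modulus on P and VR, leaving out each recipe in turn to test the predictions.

Choose the equal-P pair with the widest stiffness gap, and verify matching polymer content by thermogravimetry of identically packed pellets. The evidence is modest and indentation scatters badly, so commit cells only once scaffold rheology confirms a useful difference.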